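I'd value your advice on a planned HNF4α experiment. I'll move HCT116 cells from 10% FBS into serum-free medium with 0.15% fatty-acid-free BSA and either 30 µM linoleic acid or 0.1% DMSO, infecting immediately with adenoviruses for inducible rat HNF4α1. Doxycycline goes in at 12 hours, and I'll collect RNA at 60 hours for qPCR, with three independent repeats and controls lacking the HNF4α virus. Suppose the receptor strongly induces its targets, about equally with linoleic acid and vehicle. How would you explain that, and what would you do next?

Let's follow a cell through the experiment. At time zero it loses its serum supply of linoleic acid, which it cannot synthesise, and meets albumin that soaks up released fatty acids. Only twelve hours later does it start making the induced receptor, which then accumulates for two days.

Could leftover linoleate fill that receptor in our vehicle arm? Some will persist in membranes and lipid droplets, but to hide a real requirement it would have to occupy most of an abundant, newly made protein. We have no receptor preloaded in serum, and the remaining linoleate is mostly esterified and being diluted by newly synthesised fatty acids. Partial occupancy is plausible, but near-saturation in both arms is less likely. The pocket could hold other fatty acids, though, so we shouldn't call it empty.

Now let's consider the treated cell. We have about 23 µM albumin carrying 30 µM linoleate, a reasonable ratio for delivery. The cell will consume some, but in doing so it enriches its own lipids, so the two arms should still differ at harvest.

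Finally, our receptor may become so abundant that target transcription reaches a ceiling. That could conceal modest modulation, especially in a single late measurement, but it would not readily turn a strictly ligand-dependent receptor into a fully active one.

Our likeliest explanation is therefore that HNF4α activates these genes without needing added linoleic acid, consistent with its constitutive recruitment of coactivators. The fatty acid can bind without acting as an on-switch. Next, we would immunoprecipitate the receptor from both arms and measure bound fatty acids by mass spectrometry, using cells lacking the HNF4α virus as background. We would also titrate doxycycline, sample earlier and check receptor protein levels. Different occupancy with equal activity at matched, submaximal expression would show that linoleate binding has little effect on these targets.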